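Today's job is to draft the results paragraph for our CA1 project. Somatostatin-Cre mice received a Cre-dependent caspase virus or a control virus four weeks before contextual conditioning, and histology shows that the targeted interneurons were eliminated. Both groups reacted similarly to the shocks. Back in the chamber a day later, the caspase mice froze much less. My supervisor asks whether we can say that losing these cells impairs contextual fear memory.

My first question is whether the circuit was in a different state at testing than at learning. That matters when somatostatin cells are briefly silenced during shocks and then left active for the test. Retrieval can come to depend on the silenced state, making a stored memory look absent. The remedy there is to switch the light off, on, and off again in novel and training contexts, with the order counterbalanced. Findings vary among labs, so anyone using temporary silencing should check for it directly.

Here the cells were ablated before training and were still gone at testing. The mice learned and were tested with the same altered circuit, which leaves no temporary training state for me to restore.

The standard analysis therefore fits. I will score the videos blind, take one freezing percentage per animal, and compare the groups, checking pre-shock movement for hyperactivity. If that is normal, I will write that ablation impaired contextual fear memory. I will leave the affected stage open, because a permanent lesion spans learning, consolidation, and recall.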